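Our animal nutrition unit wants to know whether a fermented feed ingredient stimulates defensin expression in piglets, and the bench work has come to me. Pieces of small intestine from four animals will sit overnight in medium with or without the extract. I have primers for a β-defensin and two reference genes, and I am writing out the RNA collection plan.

Most people would extract the explant and discard the medium. Overnight, however, villi can fall off and carry the whole detectable response away, leaving tissue that looks unresponsive despite good RNA. I will chill and centrifuge the medium and rinses, starting at 500 × g for five minutes, and immediately lyse the pellet as its own sample. Treated and control pieces will be matched for Peyer's patches, with pellets and explants compared separately. This rests on limited mouse evidence, so I will check microscopically that my piglet pellets contain villi.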